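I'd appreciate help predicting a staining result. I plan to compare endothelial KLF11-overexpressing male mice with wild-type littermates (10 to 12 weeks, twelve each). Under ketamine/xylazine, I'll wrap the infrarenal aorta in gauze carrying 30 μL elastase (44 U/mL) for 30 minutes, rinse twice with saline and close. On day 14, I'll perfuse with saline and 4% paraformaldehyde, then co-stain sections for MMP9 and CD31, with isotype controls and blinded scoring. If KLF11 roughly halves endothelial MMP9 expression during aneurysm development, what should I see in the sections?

Elastase applied on gauze works from the adventitia inward, digesting medial elastin and starting the inflammation that enlarges the aorta. The mouse wall is thin, so could it also strip the endothelium you want to score? That would require extensive loss persisting to day 14. Here the lumen is never cannulated, the lining faces flowing blood rich in protease inhibitors, and the enzyme is rinsed off after 30 minutes. Small injuries have two weeks to heal, and both genotypes get the same exposure, so you should have a lining to compare.

Expect a largely continuous CD31-positive luminal layer in both groups. Wild-type sections should show clear MMP9 staining within that layer, while overexpressors should show weaker staining and less overlap in merged images. With identical, unsaturated imaging settings, background-subtracted MMP9 intensity within the CD31-positive area should be very roughly half that of wild type, averaged per mouse. MMP9 will remain visible in the media and adventitia, largely from macrophages, and isotype controls should show only background, including elastin autofluorescence.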